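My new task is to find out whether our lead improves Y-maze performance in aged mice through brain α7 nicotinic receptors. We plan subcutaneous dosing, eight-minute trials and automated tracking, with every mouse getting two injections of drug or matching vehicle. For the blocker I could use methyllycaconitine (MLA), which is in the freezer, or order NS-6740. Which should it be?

Injection stress is the obvious concern, but all groups get the same two needles. What holds my attention is that the blocker must get through something before it does anything. Targets that are shielded tend to pass for resistant. I remember that DNA in thick fixed sections is poorly cut by an enzyme that works in thin ones, possibly because the enzyme struggles to diffuse inward.

My shield is the blood-brain barrier. If the lead went on working through receptors left unblocked, I would report the wrong mechanism, however tight my error bars.

I can't count MLA as a strong test, then. At 10 mg/kg it may occupy only about 16% of brain α7 receptors, so a negative would leave the question open. I'll order NS-6740, which can reach about 98% at that dose. Because published experience with MLA is mixed, I'll check both by forebrain radioligand binding, in four aged mice each plus vehicle controls, at our testing time. If NS-6740 nearly saturates and doesn't itself alter maze performance, I'll give it ten minutes before our lowest reliably effective dose.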